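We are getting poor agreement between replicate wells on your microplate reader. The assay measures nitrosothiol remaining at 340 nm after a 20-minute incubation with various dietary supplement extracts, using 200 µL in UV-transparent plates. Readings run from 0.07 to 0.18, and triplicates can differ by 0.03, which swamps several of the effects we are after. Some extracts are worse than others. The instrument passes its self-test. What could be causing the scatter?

The likeliest cause is particles or precipitate from the extracts, given that some are worse than others. Supplements often contain insoluble fillers or compounds that come out of solution in buffer, and these scatter strongly at 340 nm. Dilute each extract in assay buffer, let it stand for 20 minutes at assay temperature, then spin at about 15,000 g for 10 minutes and use the supernatant. Keep any solvent at the same concentration in every well.

Bubbles are the next suspect, especially with plant extracts that foam. Use reverse pipetting and spin the plate briefly before reading. The same extracts can alter the meniscus, and including 0.01% Tween 20 in all wells helps even that out. Strongly coloured extracts also magnify small pipetting errors, so add them as 20 µL or more of a diluted stock, mix well, and subtract a matching blank without nitrosothiol.

To tell these apart, inspect a troublesome plate against the light, then read it three times at both 340 and 700 nm. Wells that are high at both wavelengths point to particles or bubbles. Stable differences at 340 nm alone suggest pipetting or real differences in decomposition. If extract-only wells agree but reaction wells don't, add 0.1 mM DTPA to suppress trace metals (unless metal effects are part of your question), incubate in the dark, and keep the timing identical. Buffer-only wells should repeat within a few thousandths. If they don't, even in a fresh plate, send those readings to technical support, as the reader may need attention despite its self-test.

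Your signal is also small. At 200 µL in a 96-well plate, 100 µM of a typical nitrosothiol gives only about 0.05 absorbance. Use 0.5 to 1 mM if the experiment allows, and read each well from time zero so that fixed offsets cancel. For extracts that remain cloudy or dark, HPLC will separate the nitrosothiol from the background.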